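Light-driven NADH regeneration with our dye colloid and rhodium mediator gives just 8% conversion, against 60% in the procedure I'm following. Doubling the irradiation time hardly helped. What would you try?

My first suspect is oxygen. It intercepts electrons meant for rhodium and lets the excited dye reoxidise NADH, so conversion settles at a low level however long you irradiate. Sparge with argon for 20 minutes, seal well and sample by purged syringe. Check the pH after adding the donor too, since triethanolamine works poorly much below 7.

Next comes inactive mediator. Test it in the dark with 1 mM NAD+, 0.1 to 0.25 mM rhodium complex and 0.1 M sodium formate at pH 7. Absorbance at 340 nm should climb clearly within 30 minutes at 30 °C. If it doesn't, try fresh NAD+, then fresh complex. Repeat with the colloid present, since its surface or stabiliser can bind rhodium.

Third, the colloid may be bleaching or flocculating. Compare its spectrum and turbidity before and after a run, and see whether fresh dye restarts conversion. For bleaching, filter out UV and lower the intensity. For flocculation, use fresh colloid and weaker buffer.

I'd run the formate test alongside a thoroughly degassed reaction, sampled at 0, 10, 30 and 60 minutes. Remove the colloid before reading, because its changing background can hide NADH. If everything checks out, irradiate authentic NADH with the colloid to see whether it survives, then match the original lamp spectrum, intensity and particle size.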